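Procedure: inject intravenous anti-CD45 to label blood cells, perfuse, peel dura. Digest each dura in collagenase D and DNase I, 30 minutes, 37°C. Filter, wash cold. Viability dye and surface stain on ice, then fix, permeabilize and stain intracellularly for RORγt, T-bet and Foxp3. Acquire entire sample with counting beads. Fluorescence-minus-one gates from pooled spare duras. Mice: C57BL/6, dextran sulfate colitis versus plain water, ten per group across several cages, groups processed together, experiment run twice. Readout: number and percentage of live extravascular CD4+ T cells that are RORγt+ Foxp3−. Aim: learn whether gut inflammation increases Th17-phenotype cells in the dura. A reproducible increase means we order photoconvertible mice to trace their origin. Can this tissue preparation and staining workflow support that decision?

The first place you could lose the signal is the digest, since some proteases strip CD4. Collagenase D has low tryptic activity, however, and 30 minutes is a mild exposure. Your readout also uses transcription factors, so it does not depend on cells surviving restimulation, and staining for viability and surface markers before fixation is the right order.

Colitis could increase circulating Th17 cells and mimic a dural increase, but intravenous labeling and perfusion address that. Dural vessels are permeable, so some antibody could reach tissue cells. With the usual labeling interval of a few minutes this should be limited, and extra leakage during colitis would tend to reduce your extravascular count rather than create an increase.

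Cell numbers are the tighter constraint. A dura might yield hundreds of CD4 T cells and only tens of RORγt+ Foxp3− cells. At 20 events, counting error is about 22% per mouse, but it contributes only about 7% to a mean of ten mice. That should leave a substantial increase detectable, and you are acquiring everything and repeating the experiment. Pooled dura controls give you enough cells to set gates against the right tissue background.

As for identity, gating on CD4+ T cells excludes innate lymphoid cells and nearly all γδ T cells, while Foxp3 removes RORγt+ regulatory cells. Bead counts distinguish a real gain from a percentage shift caused by losing other cells, and several cages with joint processing guard against cage and batch effects. The result will not establish gut origin, but that is what the photoconvertible mice are for.

Yes, this workflow can support your decision. Run it as planned, and order the mice if the increase reproduces.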